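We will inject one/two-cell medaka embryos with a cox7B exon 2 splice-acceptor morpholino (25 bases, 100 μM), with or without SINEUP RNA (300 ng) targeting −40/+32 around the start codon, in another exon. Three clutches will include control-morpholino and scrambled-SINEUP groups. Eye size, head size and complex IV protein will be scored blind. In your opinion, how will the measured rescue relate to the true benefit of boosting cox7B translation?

If I imagine this rescue turning out to be misleading despite good controls, the hidden step would be a recovery of correctly spliced cox7B mRNA. A scrambled SINEUP would miss any sequence-specific effect of that kind, and eye size, head size and complex IV would all improve just as they would with better translation.

Could the SINEUP soak up the morpholino? Both are antisense to cox7B and recognise different regions, so I see no reason for them to pair. Nor should they compete for a site, since one covers the start codon and the other a splice acceptor in another exon. Meaningful sequestration would require substantial chance complementarity, which an alignment can exclude, and enough RNA to bind much of the morpholino. I take 300 ng to mean per microlitre of injection mix, since that mass per embryo would be unrealistic. For an RNA of a few hundred bases or more, that is at most a few micromolar against 100 μM morpholino, which is far too little.

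Could it raise transcription instead? SINEUPs act by recruiting existing mRNA to polysomes, generally without changing its abundance. Injected RNA would need to raise transcription substantially through some additional mechanism, and the new transcripts would still meet the morpholino. I consider that unlikely.

I also need some functional message to survive, because translating the mis-spliced form would probably not help. Splice morpholinos usually leave some normal transcript, and they spare mature maternal mRNA. A nearly complete block would limit the rescue, but that would be a real limit on the benefit of boosting translation.

I therefore expect the measured rescue, relative to morpholino plus scrambled SINEUP, to be a fair estimate of the true benefit at this dose, without important inflation. It may be partial, depending on the remaining message and how long the injected RNA lasts. RT-qPCR showing unchanged correctly spliced cox7B would confirm that interpretation.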